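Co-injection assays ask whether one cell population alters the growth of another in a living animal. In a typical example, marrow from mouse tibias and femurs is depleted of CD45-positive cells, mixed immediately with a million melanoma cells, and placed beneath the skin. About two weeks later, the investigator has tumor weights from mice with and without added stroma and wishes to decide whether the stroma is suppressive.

Such weights usually come from mixtures containing at least as many stromal cells as tumor cells, chosen on the assumption that more cells give a stronger effect. Yet inhibition can be pronounced at one per ten, weak at one per one, and lost at two per one. Subpopulations may offset each other at high doses, although this is unproven.

Make 10⁵ stromal cells with 10⁶ tumor cells the main test. Run it beside tumor alone and stromal doses of 10⁶ and 2 × 10⁶, allowing roughly a dozen mice for each. Include 10⁵ control cells, such as tumor-derived fibroblasts, to assess specificity, and replicate the most effective dose independently.

Where a high ratio has already failed, lower the stromal number to 10⁵ before altering anything else. Reducing the tumor inoculum instead moves the ratio the wrong way.

Support for this pattern is limited, and the wider literature is mixed, so use the series to verify it locally. Cultured cells, other stromal sources, and other tumors each require their own titration.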